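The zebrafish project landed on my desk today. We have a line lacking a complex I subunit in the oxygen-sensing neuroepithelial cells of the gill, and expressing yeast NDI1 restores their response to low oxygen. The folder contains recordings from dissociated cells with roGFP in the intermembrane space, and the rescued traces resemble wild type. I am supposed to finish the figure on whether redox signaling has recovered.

I need to ask where the new enzyme would spill electrons. NDI1 points into the matrix, and nobody has looked there. If reduced ubiquinone accumulates and stalls it, peroxide made inside could drift outward and produce these same reassuring traces.

Mouse glomus cells give me reason to worry, since their matrix ROS normally drops during hypoxia but climbs once NDI1 is present, even with complex I intact. The mechanism is inferred and fish may differ, so I will pilot the direction and variability myself.

I need matrix roGFP, with no other GFP reporter, in four groups: wild type, mutant, and each with NDI1. I will follow individual cells continuously, compute the background-corrected excitation ratio F400/F484, and subtract its baseline from its value just before oxygen returns. Positive differences mean oxidation. Each cell must recover and then respond to 0.1 mM hydrogen peroxide.

If only the two NDI1 groups oxidize, my legend will say that the response returns with altered ROS compartmentalization. I cannot credit ROS for the rescue, because NADH signaling may have returned too.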